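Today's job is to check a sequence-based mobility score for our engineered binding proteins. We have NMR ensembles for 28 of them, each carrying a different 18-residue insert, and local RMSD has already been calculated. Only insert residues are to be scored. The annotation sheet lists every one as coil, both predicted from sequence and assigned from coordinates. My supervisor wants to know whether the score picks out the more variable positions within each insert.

A hasty correlation across whole proteins could mistake loop recognition for graded skill, since coil usually varies more than strand or helix. That would call for beating a predicted secondary structure ranking. But my residues are all coil, so that ranking is constant and recognizing loops earns nothing.

I will go ahead normally, computing Spearman's correlation between score and RMSD within each insert, reporting the median, and testing the 28 values against zero with a Wilcoxon signed-rank test. My conclusion will cover only the ranking of ensemble variability within inserts.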